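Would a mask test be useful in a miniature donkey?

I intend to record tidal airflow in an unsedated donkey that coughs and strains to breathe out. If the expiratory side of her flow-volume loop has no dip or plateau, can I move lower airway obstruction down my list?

Best answer: No. Small dogs with severe bronchomalacia and expiratory effort empty fast, then produce a long trickle that carries too little volume to scoop or flatten the loop. Whether donkeys do this is unsettled, so allow for it. Calculate the share of expiratory time remaining after flow drops below 25% of peak. Also calculate the area under the remaining-volume versus time curve as a percentage of tidal volume times expiratory time. A large share and small area indicate a tail. Report both beside the loop, and investigate her cough endoscopically.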